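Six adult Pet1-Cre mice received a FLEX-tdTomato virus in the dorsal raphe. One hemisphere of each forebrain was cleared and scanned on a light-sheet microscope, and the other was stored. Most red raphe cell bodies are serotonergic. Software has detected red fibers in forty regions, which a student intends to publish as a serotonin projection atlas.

**Why might some regions not belong?** FLEX viruses can express without Cre, so even a largely specific injection can label non-serotonergic axons. The software counts those too.

**What should the student do?** Section the stored hemispheres, stain every candidate region for tdTomato, serotonin transporter and serotonin, and take confocal stacks. Either serotonergic marker must track the red fiber across consecutive planes.

**What enters the atlas?** Only fields with confirmed axons qualify. Red-only fibers are listed separately as unconfirmed, because weak staining can also hide a true serotonin axon.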